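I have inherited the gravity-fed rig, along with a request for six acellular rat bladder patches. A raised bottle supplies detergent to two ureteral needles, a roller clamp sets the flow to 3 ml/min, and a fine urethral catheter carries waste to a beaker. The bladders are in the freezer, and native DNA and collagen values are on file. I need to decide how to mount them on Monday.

I will cut the apex off each bladder before opening the clamp, so that detergent falls freely into the beaker. A raised bottle can fill a bladder against a narrow outlet just as a pump can. Filling would thin the wall, cost much of its collagen and glycosaminoglycan, and leave perhaps two to three times more DNA. Patches do not need a closed organ anyway. If fluid gathers, I will clear or widen the cut. This rig is unvalidated, so I will check the first scaffold's DNA, matrix and thickness against native tissue.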